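MOPC315 myeloma can grow more slowly in mice given anti-CD4, an antibody intended to remove helper T cells. This is probably because the tumour bears CD4 too. The slowing offsets any lost immunity, so useful T cells can appear dispensable.

The Pitx3-eGFP reporter, used to collect midbrain dopamine neurons, also collects neurons with little dopamine machinery, whose RNA distorts the pooled profile. In each case, a tag is assumed to pick out one population when it may reach two.

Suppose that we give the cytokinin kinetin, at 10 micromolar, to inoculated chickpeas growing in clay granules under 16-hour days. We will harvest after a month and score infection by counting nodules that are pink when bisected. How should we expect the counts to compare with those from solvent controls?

This assay also stakes identity on one signal in untested conditions, where other bearers of it would pass as the target. Pinkness stands in for CD4 or the reporter, and pseudonodules for the overlooked cells. The true response is unknown, but any such error would raise the treated count, disguising inhibition or suggesting stimulation.

With benzylaminopurine, mature chickpea pseudonodules can show pink centres and peripheral vasculature without rhizobia, so colour cannot prove infection. Suspect this with kinetin, and check as follows.

1. Include uninoculated plants with and without kinetin.
2. Section structures of all colours centrally, at 100 micrometres in 3% agarose.
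3. Stain with 0.05% toluidine blue, pH 4.4, alongside inoculated solvent controls.
4. Record infection only where large central cells have dark purple contents. Ignore stained walls.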